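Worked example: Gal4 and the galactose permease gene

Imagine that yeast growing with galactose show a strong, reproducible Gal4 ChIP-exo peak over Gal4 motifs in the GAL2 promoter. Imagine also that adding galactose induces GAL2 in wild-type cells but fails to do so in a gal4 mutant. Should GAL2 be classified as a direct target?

The customary rule calls responsive genes direct when they have peaks and indirect when they don't, and its weakness is that ChIP can overlook occupied sites. That matters when a responsive gene has a proximal motif but no peak, which calls for other ChIP datasets and sometimes footprinting or mutation.

Here the peak is present, it covers the expected motifs, and induction requires Gal4. Gaps elsewhere in the map have no bearing on this evidence. Apply the customary rule and classify GAL2 as a direct target.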